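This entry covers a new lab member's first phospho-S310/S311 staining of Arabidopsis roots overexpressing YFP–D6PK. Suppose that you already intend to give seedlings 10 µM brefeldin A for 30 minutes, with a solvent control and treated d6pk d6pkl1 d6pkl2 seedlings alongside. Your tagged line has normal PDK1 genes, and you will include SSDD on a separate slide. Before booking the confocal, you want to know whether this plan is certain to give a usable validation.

You can expect it to work, because this is the very system in which the behavior is established. The drug brings wild-type D6PK inside the cell, where the antibody stains it. Untreated wild type stays unstained at the plasma membrane, while SSDD stains there. Your own aliquot and handling still have to pass the controls.

1. Blot wild-type, phosphatase-treated, SSAA and SSDD proteins together, since images alone do not show phosphate dependence. Expect binding to wild type and SSDD, much less after phosphatase, and none to SSAA.
2. Keep the planned dose and time, and compare antibody–YFP correlation with the solvent control. It should climb from moderate to strong as internal staining appears.
3. Image the treated triple mutant at the same settings. It should gain no cytosolic signal, which ties the staining to your target.
4. Describe the result as phosphorylation detected after treatment, because whether that pool exists beforehand is unsettled.

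Book the microscope, and accept the run when the first three steps pass, whatever the untreated wild-type membranes lack.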